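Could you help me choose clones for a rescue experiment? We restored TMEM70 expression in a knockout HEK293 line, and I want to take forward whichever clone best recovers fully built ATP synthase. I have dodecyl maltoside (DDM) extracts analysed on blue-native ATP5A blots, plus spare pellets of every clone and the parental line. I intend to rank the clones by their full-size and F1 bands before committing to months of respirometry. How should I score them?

Rerun the spare pellets by high-resolution clear-native PAGE before ranking anything. The Coomassie G-250 in your present gels can pull F1 off finished enzyme, so a well-rescued clone could score badly. Support for this effect is qualitative, with no established correction, and it need not affect every clone equally. Trying gentler detergents with the dye still present would not settle the matter.

Solubilise every pellet at the same DDM-to-protein ratio and load 5–10 µg with glycerol and Ponceau S. Check that no reagent contains Coomassie. Make your cathode buffer from 50 mM Tricine, 15 mM bis-tris, 0.05% sodium deoxycholate and 0.02% DDM, near pH 7.0. Run a cold 3–12% gradient and stop before the front leaves it.

Score each clone as ATP5A in the 610 kDa band divided by all ATP5A in its lane. The score is semi-quantitative, so treat close values as ties. Your parental line should have little or no F1 near 390 kDa. Running that same extract on a blue-native gel will help show whether the dye creates the band.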